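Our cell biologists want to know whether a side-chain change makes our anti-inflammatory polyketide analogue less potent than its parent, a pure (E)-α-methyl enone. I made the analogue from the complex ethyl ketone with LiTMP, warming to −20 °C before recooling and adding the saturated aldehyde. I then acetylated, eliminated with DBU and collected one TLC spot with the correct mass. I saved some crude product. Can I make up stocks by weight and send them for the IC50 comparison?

A comparison made now could blame the side chain for a difference caused by alkene geometry. Enolization above −30 °C can leave about 25% Z after DBU, and neither the mass nor one TLC spot excludes it. If Z were inactive, your IC50 would read about a third too high.

That proportion rests on few substrates, so measure yours. Integrate the β-vinyl NMR signals in both the crude and purified samples. E should appear near δ 6.6, normally downfield of Z, and show an NOE between its α-methyl and γ-protons.

If Z is present, separate it or remake the analogue, since extra DBU is no reliable cure. Enolize with LiTMP (2 equivalents) in THF at −78 °C for 30 minutes, then warm only to −50 °C, measured internally, for 20 minutes. Recool to −78 °C before adding aldehyde (1.5 equivalents), and finish as before.

Recheck the geometry, then prepare stocks from verified E material and assay them alongside the parent.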